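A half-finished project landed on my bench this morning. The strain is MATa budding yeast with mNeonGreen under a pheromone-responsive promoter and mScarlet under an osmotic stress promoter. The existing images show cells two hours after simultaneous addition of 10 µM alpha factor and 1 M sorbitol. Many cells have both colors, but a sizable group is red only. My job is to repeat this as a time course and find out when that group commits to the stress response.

Before timing a commitment, I need to know whether those cells are alive. Sorbitol with this much pheromone can kill around a third of a culture in two hours, and dead cells can shine red while making no reporter. More frames would not resolve that. With 0.75 M KCl, I expect losses of only about five percent, although that guidance comes from a single strain background.

I will make normal-strength synthetic complete medium with 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor, then mix it 1:1 with log-phase culture. The pilot needs untreated, pheromone-only, KCl-only and combined tubes, plus the old sorbitol mixture. I will stain with 0.01% methylene blue at zero, two and three hours and score the blue fraction among several hundred cells. If KCl losses are much higher than expected, the controls will tell me which dose to lower.

Dead cells will be excluded by staining, never by reporter color, and I will report how many. Identically treated reporter-free cells will expose false red signal. Imaging will run for three hours, because salt delays mating induction.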